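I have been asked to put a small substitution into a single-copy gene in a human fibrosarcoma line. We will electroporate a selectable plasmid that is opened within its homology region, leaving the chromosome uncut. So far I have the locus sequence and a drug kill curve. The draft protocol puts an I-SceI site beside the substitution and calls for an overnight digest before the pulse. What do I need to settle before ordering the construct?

I should deliver the donor as a circle and have it cut inside the cells. Digesting first is tempting because free ends recombine, but I would expect only about a third as many resistant colonies, and possibly no targeted ones. Linear DNA may be degraded on the way in, although that is unproven.

I will use 10 micrograms of donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI, in 0.8 mL. I will also move the site about 1 kb from the substitution, keeping homology on both sides, because nearby edits are often lost.

The evidence is narrow, so my pilot will compare this with digested and uncut donor, with total DNA equalized by empty vector. About 500 unselected cells per condition will give plating efficiency, and integration frequency is colonies divided by the product of cells plated and that efficiency.

I must budget for thousands of colonies, since a few per thousand at best will be targeted. Candidates need both junctions, loss of the unmodified PCR product and sequencing, followed by backbone counterselection and resequencing.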